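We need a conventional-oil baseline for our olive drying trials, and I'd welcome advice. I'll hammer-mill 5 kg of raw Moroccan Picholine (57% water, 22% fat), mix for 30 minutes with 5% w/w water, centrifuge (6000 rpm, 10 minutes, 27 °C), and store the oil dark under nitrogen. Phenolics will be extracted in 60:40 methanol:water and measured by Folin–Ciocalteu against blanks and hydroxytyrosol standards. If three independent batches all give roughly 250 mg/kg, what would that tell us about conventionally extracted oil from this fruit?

Let's put the water on the board first, because olive phenolics favour the aqueous phase and added water could pull our baseline down. Our 5 kg of fruit already contains 2.85 kg of water and 1.1 kg of fat. We add 0.25 kg, increasing the water by about 9%. With simple partitioning, even a strongly water-loving compound would fall in the oil by only about 8%. So 250 mg/kg might have been roughly 270 without the addition. We would need much heavier dilution to change the picture, and a little process water is part of conventional extraction anyway.

Next, what does Folin–Ciocalteu count? It responds to reducing substances, so we should ask whether other compounds could supply much of the signal. Sugars and ascorbate overwhelmingly stay in the fruit water, and tocopherols mostly stay in the oil during extraction with 60:40 methanol:water. With cleanly separated oil, interference should be minor, although individual phenolics respond differently from our standard.

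We can therefore conclude that conventional extraction of this fruit reproducibly gives oil with about 250 mg/kg total phenolics, expressed as hydroxytyrosol equivalents. That is a moderate, entirely plausible level for virgin olive oil and a sound baseline for the drying trials. It describes what reaches the oil, since most of the fruit's phenolics remain in the water and pomace. We should compare it with dried fruit from the same lot, using the same assay and storage time.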